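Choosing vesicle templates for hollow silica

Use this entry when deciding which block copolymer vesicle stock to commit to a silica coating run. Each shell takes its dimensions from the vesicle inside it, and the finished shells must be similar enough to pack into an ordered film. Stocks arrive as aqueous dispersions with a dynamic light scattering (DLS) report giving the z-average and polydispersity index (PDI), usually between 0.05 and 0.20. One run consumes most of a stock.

Base the choice on microscopy and a fitted radius spread, because coating preserves any unevenness in the template. A PDI below 0.1 does not qualify a stock.

1. Use DLS only to shortlist. Values approaching 0.2 warn of breadth, but keep a stock at 0.12 alongside one at 0.07. The index is sensitive to aggregates and underweights small particles, so their true order may be reversed. Never predict shell variation from √PDI.

2. Inspect every shortlisted stock by transmission electron microscopy (TEM). Set aside those containing small spheres, which could also become coated. They scatter too weakly for a good scattering fit to rule them out.

3. Run small-angle X-ray scattering at about 1% w/w. Reach below q ≈ π/R, where R is the mid-membrane radius, to include the first minimum. A series of fringes points to similar radii, while washed-out minima suggest variation. The dip near 2π/T comes from wall thickness T, so do not count it.

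4. Fit a vesicle model, giving R and T their own Gaussian distributions. Fix the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6) to remove a free parameter. Model instrumental smearing or omit affected points by the beamstop, since smearing makes good stocks look broad. Aggregated or multilamellar stocks require a different model.

5. Select the stock with the lowest σR/R, the radius standard deviation divided by the mean. Treat roughly 15% as relatively narrow and 30% as broad. These guides have limited support across polymers and do not guarantee ordered packing, so coat a small portion first.

6. Check 2(R + T/2 + 2Rg) against the z-average. Expect close agreement for good stocks, while DLS can read tens of percent higher for large, broad ones. A match supports the size without establishing uniformity.

7. If X-rays are unavailable, measure several hundred vesicles, ideally by cryo-TEM because drying deforms them. With only DLS, log the z-average and PDI and record the stock's suitability as unconfirmed.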